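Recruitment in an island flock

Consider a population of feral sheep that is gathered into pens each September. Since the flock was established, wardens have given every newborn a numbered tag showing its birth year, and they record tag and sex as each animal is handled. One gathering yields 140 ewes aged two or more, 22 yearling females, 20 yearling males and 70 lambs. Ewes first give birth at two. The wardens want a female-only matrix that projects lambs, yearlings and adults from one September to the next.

The choice of denominator depends on how ages were assigned. When sheep are classified at a distance, an uncertain fraction of male and female yearlings is often included among the ewes. Analysts must then divide lambs by ewes plus all yearlings, and multiply that ratio by adult females plus twice the yearling females. Here, each animal's birth year is read in the hand. No yearlings are concealed in the ewe total, and the conventional calculation applies.

First, divide lambs by adult ewes to obtain R = 70/140 = 0.50. Next, multiply by the female share of lambs, 0.5, to obtain 0.25. Finally, credit this rate to the animals that will be alive and adult at the next gathering. If R stays constant, the top row is [0, 0.25 × SY, 0.25 × SA], where SY and SA are annual yearling and adult survival. If R varies, use the value for the September at the end of each step.

The first entry is zero because surviving lambs will be yearlings, which neither have lambs nor appear in this denominator.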